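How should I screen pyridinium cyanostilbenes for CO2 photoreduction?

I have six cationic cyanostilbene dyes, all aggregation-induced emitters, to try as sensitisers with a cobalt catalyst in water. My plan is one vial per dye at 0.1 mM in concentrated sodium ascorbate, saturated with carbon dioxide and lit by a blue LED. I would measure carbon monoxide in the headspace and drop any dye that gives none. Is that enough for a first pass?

Run two vials per dye, one with 25 mM sodium iodide and one without, and confirm aggregation before dropping anything. Use 25 µL of 1 M NaI per mL of final mixture, and give the partner vial the same volume of water. Make both in your real carbon dioxide-saturated medium, then compare ultraviolet-excited glow, scattering and carbon monoxide output.

A strong donor solution does not guarantee assembly. One cationic distyrylanthracene iodide salt stays dissolved at 0.1 mM in 1 M ascorbic acid and gives no detectable hydrogen with platinum, yet it aggregates and works once that much iodide is added. A single-vial screen would throw it away.

Nobody can promise the same benefit for cyanostilbenes with a cobalt catalyst, so let each pair decide. Keep the iodide wherever it raises activity and omit it elsewhere. If a dye is then still dim and clear, hexafluorophosphate, concentrated NaCl or a higher dye loading is worth a try. Start with freshly formed, unheated samples, and cut only those dyes that remain inactive when demonstrably aggregated in the reaction mixture.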